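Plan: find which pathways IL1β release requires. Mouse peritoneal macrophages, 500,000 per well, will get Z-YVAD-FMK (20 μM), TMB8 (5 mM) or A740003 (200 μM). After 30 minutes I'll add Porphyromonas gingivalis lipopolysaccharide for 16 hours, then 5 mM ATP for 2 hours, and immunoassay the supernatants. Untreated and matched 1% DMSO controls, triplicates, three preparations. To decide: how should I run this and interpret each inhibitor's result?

Change the dosing before running this. Prime with lipopolysaccharide for 16 hours, add the inhibitors for the last 30 minutes, and keep them present during the 2 hours of ATP. Bring TMB8 down to roughly 10 to 100 μM, and titrate A740003 over roughly 0.1 to 30 μM. Z-YVAD-FMK can stay at 20 μM.

The main reason is that the present schedule gives 18.5 hours of exposure, and 5 mM TMB8 is roughly fifty times the top of its usual range. It is a lipophilic amine that disturbs membranes and mitochondria at high concentrations, so it will very probably kill most of the macrophages. Cells that die before making pro-IL1β release little, which would look just like a calcium requirement. The DMSO control cannot reveal this. Z-YVAD-FMK is normally tolerated at this dose, while 200 μM A740003 is far above what P2X7 blockade needs, leaving its solubility and toxicity uncertain. Adding the drugs late also separates effects on release from effects on priming.

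Keep the vehicle matched, and include primed wells with each drug but no ATP. Measure LDH release and viability in those wells, since ATP itself causes lytic death that a working inhibitor may prevent. Check that lysate pro-IL1β is preserved. Average the triplicates and treat the three preparations as the replicates.

Where viability and pro-IL1β match the vehicle, a fall with Z-YVAD-FMK supports a requirement for caspase-1, and a fall with A740003 supports one for P2X7. A dose-dependent fall with TMB8 suggests a role for intracellular calcium, but the drug is unselective enough to need confirmation, for example with BAPTA-AM. Unchanged release argues against a requirement only if the drug actually blocked its target. A fall at any dose that kills the cells says nothing about the pathway.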